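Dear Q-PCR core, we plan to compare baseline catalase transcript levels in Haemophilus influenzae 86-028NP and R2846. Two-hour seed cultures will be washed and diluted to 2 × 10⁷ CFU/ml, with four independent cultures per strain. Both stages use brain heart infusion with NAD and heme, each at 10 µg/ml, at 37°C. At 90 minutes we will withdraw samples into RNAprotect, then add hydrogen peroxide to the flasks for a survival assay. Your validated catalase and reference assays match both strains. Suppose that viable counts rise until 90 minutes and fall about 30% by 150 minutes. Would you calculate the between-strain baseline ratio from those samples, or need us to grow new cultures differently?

The fall in viable counts would be troubling if it meant that the cultures were already failing when sampled. Your order of operations argues against that. Counts rise until the RNA is withdrawn, and the decline follows the addition of peroxide, which is intended to kill cells. Material already removed into RNAprotect cannot respond to a later treatment of the flask, so the loss is no evidence of a stressed baseline.

The medium deserves a look because heme is more than a growth factor. It supplies iron and the catalase cofactor, and can promote oxidative chemistry, while aerated broth can generate a little peroxide. Either could influence catalase transcription through OxyR. However, 10 µg/ml is an ordinary supplement, and both strains receive it throughout seed and experimental growth. Any difference in their response is part of their baseline in this medium. NAD at the stated concentration should likewise be ample for so short an incubation.

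Washing and dilution briefly disturb transcription, but 90 minutes spans many lifetimes of a typical bacterial message, and the two-hour seed limits carryover from stationary phase. Starting at 2 × 10⁷ CFU/ml, even three doublings give only 1.6 × 10⁸, well below the usual final density in supplemented broth. Modest differences in growth rate are therefore unlikely to leave one strain growing and the other exhausted. Sequence divergence could produce a false ratio through unequal amplification, but both the target and reference assays are validated and match both strains. Four independent cultures each provide a reasonable estimate of biological variation.

We would calculate the between-strain baseline ratio from the existing 90-minute samples, using reference-normalised catalase values and reporting a confidence interval from the four cultures per strain. We are confident that the later fall in viability does not compromise that comparison. No new cultures are needed.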